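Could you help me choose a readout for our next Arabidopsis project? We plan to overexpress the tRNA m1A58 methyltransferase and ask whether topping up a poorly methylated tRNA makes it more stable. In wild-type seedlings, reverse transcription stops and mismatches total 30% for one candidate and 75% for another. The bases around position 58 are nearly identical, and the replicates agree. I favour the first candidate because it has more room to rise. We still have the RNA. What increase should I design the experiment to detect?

The usual calculation subtracts each signal from 100%, giving 70 and 25 percentage points of room. Its flaw is that it counts every normal read as an unmethylated molecule. The enzyme can copy m1A correctly, at a rate that may differ between sites with nearly identical surroundings. Your favourite could already be almost fully methylated, and you could spend months making plants in which it cannot rise.

I would settle that before transforming anything.

1. Recalculate each signal as s = a + (1 − a)m. Here a is the share of reads covering position 59 that terminate there, and m is the share covering position 58 that mismatch.

2. Verify the assignment to m1A and correct for background. A methyltransferase knockout is ideal if viable. A knockdown can support the assignment, but its remaining signal may include real methylation.

3. Record each occupancy as between s and 100%, assuming equal recovery of truncated and read-through products. Leave the candidates unranked.

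4. Make the deciding measurement on your saved RNA. Purify each tRNA, digest it and run nucleoside LC-MS with an isotope-labelled internal standard. The m1A content per molecule is m1A/A multiplied by its adenosine count. If it has other m1A sites, isolate fragments and confirm that their contents add up to the whole. Short synthetic standards cannot replace this step, because their response may differ from that of native tRNA.

5. Choose using 100% minus measured occupancy. This is the largest possible increase, and it should comfortably exceed the roughly 10% measurement error. If both tRNAs are nearly full, find another candidate.

6. Calculate s divided by occupancy for the chosen site. With the protocol unchanged, use that detection probability to screen your lines semi-quantitatively, then confirm the best by LC-MS.

Unequal detection has little direct documentation and no standard correction. Step 4 will show whether it affects your candidates.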